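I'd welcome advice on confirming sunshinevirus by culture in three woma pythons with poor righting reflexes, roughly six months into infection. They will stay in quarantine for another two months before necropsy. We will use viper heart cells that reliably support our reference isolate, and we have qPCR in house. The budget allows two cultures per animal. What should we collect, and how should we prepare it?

The usual first question is whether the cells are susceptible, and your reference isolate largely answers it. The harder problem is that you have an old infection with signs pointing to one organ. An injured site is tempting to sample, but injury can outlast the agent, and may partly be the host's own work.

Here the signs point to the brain. In persistently infected carpet pythons, that organ shows lesions but fails to yield virus, for reasons still untested, while oral-cloacal swabs and often liver and kidney succeed. I can only suspect that womas behave alike, but if they do, brain cultures would make infected animals look negative.

Swab mouth and cloaca weekly into buffered saline and freeze part of each sample. Culture the one with the highest qPCR load, after vortexing, clarifying and passing it through a 0.45 µm filter, with antibacterials and antifungals in the medium. At necropsy, use the other culture for a clarified homogenate of pooled liver and kidney. Freeze some brain, so that a later culture can check whether the ranking holds in womas. Passage both cultures about weekly, watch for syncytia, and confirm by qPCR of the supernatant.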